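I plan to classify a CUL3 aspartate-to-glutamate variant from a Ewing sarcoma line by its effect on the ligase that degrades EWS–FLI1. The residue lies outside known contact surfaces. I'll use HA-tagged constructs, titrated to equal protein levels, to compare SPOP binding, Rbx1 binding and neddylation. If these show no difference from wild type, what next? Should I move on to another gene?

Best answer: Many would ask whether excess variant protein hides a defect, but your titration covers that.

What concerns me is that every measurement precedes the outcome you care about. Anything inspected partway through a process can still fail in the remainder. Microchannels cast in a water-softening plastic, for instance, look excellent off the mold but lose much of their depth on sealing. Your blots inspect the ligase before it meets substrate, so you could discard a damaging variant as harmless.

Mild chemistry and a remote position don't guarantee neutrality. E358Q has both, assembles normally, and fails to lower EWS–FLI1, apparently through weaker SPOP–substrate binding. Nobody knows how common this is.

Stay with CUL3 for now. Compare substrate levels with vector, wild type and variant at nonsaturating doses. Measure EWS–FLI1 recovered per SPOP after brief proteasome inhibition, since accumulated substrate can otherwise mask weak binding. Then knock down CUL3 and SPOP separately in the carrier line and several wild-type lines. Effective knockdown should raise EWS–FLI1 in the carrier too if its ligase works.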